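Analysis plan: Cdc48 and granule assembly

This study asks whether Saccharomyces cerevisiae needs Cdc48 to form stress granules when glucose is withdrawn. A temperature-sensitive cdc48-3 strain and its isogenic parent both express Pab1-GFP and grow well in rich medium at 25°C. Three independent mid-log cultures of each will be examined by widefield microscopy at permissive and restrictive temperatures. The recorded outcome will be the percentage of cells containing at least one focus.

Exposure. Half of each culture will spend 10 minutes in glucose-containing medium prewarmed to 37°C, while half remains at 25°C. We will avoid a one-hour inactivation because it can inhibit assembly regardless of genotype, either mimicking or concealing a defect. Samples will then receive temperature-matched medium with or without glucose and be imaged 10 minutes later.

Outcome. A blinded observer will score at least 100 cells per sample. Induction is the starved percentage minus the fed percentage.

Validity requirement. As support for this timing is thin, the parent will first undergo the full procedure with holds of 0, 10, 20, 30 and 60 minutes. The chosen hold must preserve nearly all unshifted induction. Otherwise we will reduce its length or temperature, leaving starvation unchanged.

Primary test. We will model induction on genotype, temperature and their interaction, with culture as a random effect. A defect requires a substantially greater loss in cdc48-3 than in the parent.

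Negative result. We will repeat the assay after an hour at 33°C, and report any negative as inconclusive unless Cdc48 inactivation is verified.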